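Read hastily, an unlabelled neuron in a tracing experiment is one that doesn't project to the injection site. In developing mouse cortex, however, small injections aimed at descending axons miss the earliest-born neurons. Assigning all unlabelled cells to the other projection class can then invert the apparent order of birth.

Likewise, a fluorescent reporter for fibroblast activation marks nearly all activated cells well after a mouse heart attack, but misses most early on, probably through delay. The early "negative" fraction is full of activated cells. Coverage can thus vary with both subtype and occasion.

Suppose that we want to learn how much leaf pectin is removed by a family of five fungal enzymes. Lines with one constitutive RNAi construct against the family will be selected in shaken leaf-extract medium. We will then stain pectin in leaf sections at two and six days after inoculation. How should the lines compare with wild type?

Coverage is here established on one occasion and relied upon on another. Any members missed the second time keep working and shrink the contrast. The genes correspond to the neuronal subgroups, and the move from flask to leaf to the change of harvest day. Pectin loss may therefore look nearly normal, understating the family's role.

The particular fact about such constructs is that knockdown depends on growth conditions. Targets silenced even in plant extract can escape in living leaves, sometimes exceeding wild type. Select lines from colonized leaves at both staining times, with three or more biological replicates. Measure each transcript against fungal references and same-day wild type, and don't average across genes. If the same genes always escape, redesign the construct or narrow the claim.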